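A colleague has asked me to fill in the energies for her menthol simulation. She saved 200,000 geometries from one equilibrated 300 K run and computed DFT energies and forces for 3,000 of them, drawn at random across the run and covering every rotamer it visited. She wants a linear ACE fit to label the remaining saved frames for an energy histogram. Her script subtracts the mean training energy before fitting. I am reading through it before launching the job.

A rushed histogram could have the wrong width if I trusted the training error and overlooked poor predictions in the tails. I therefore need a proper held-out check.

Does her energy offset need changing too? Centering causes trouble when a body-ordered potential is pushed into unsampled torsions, stretched bonds or hotter dynamics. It puts free atoms level with the molecule, so the surface can sink where it ought to rise. For those jobs I would fix the one-body terms to isolated-atom energies.

Here, though, the labeled frames are a random sample of the very collection I am predicting, and every visited rotamer is represented. The model will generate no new geometries. This is interpolation, so her centering is reasonable and I will keep it.

I will hold out several time blocks of labeled frames, subtract the training mean, and fit energies and forces together. After choosing the regularization by validation, I will inspect held-out residuals across the energy range. Then I can predict the remaining frames, add the mean back and send her the histogram.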